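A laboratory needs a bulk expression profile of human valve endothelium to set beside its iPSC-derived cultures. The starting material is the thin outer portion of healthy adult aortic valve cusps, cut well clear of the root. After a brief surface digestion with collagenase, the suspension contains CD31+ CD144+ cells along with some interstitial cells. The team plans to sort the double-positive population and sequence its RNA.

The right gate follows from what contributes RNA to the tube. Suppose the sort yields N cells, of which a fraction f come from blood vessels. If a gene averages E transcripts per valve endothelial cell and V per vascular cell, the pool holds N(1 − f)E + NfV copies. Dividing by N gives (1 − f)E + fV, so the departure from the desired value is f(V − E).

That error requires vascular cells in the starting material. They arise in iPSC valve differentiations, where they pass the CD31 and CD144 gates alongside endocardial cells. There, collecting LEPR+ CLDN5− cells serves to reduce f.

Here the source is the thin part of a healthy cusp, which has no blood vessels, and the vascularized root has been left behind. Its endothelium is the valve's own surface lining. Thus f is effectively zero, and the expression reduces to E. Further subtype gates would sacrifice scarce cells without removing any bias.

The team should proceed as planned, sorting live CD31+ CD144+ singlets to remove interstitial cells and then sequencing them.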